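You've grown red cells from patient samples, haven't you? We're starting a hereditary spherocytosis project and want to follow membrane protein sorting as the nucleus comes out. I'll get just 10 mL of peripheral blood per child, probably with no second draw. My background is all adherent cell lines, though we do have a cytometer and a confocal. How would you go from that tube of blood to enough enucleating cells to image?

I haven't grown them myself, but I'd expand erythroblasts directly from mononuclear cells, since CD34 selection loses too much from 10 mL. Rehearse on healthy blood first.

1. Separate on Ficoll the same day, expecting 10 to 20 million cells, and freeze half as insurance. Lyse residual red cells if the interface is bloody.
2. Seed at 1 to 2 million/mL in StemSpan with SCF (100 ng/mL), EPO (2 U/mL), IGF-1 (40 ng/mL), dexamethasone (1 µM) and, for the first week, IL-3 (1 ng/mL). Change half the medium every two days, keeping the floating cells.
3. Once erythroblasts take over, around day 8, keep them below 1 million/mL. Expect millions by day 12 to 14, and freeze some.
4. Wash and transfer to human plasma-like medium (HPLM) with 2% human AB serum, holo-transferrin (500 µg/mL) and EPO (3 U/mL), refreshing on days 3 and 6. The usual base, IMDM, also works but can leave you fewer enucleated cells by day 8. HPLM is less established, so compare them in your rehearsal, giving IMDM 5% AB plasma, heparin (3 U/mL), insulin (10 µg/mL) and the same transferrin and EPO.
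5. Check CD235a and Hoechst by flow daily from differentiation day 4. Image while enucleation is rising, usually days 5 to 8, when you'll catch the most cells mid-extrusion.

Fix in suspension with 4% paraformaldehyde and 0.0075% glutaraldehyde, then settle onto poly-L-lysine, because cytospins distort extruding cells. Run a healthy control alongside, and if extrusions are scarce, thaw erythroblasts and sample twice daily.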